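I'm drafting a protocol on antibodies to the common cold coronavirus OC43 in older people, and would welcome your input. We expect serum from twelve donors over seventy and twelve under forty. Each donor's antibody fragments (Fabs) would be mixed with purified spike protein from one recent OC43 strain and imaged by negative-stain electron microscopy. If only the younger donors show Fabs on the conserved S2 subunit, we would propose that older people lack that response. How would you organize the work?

Your proposal would depend on an absence, so build in a test of whether that absence survives a change of probe. In rabbits immunized with the HIV-1 envelope trimer AMC011, mapping on that trimer alone misses responses on its relatively conserved gp41 subunit that the related AMC009 reveals. An entire group can wrongly look unresponsive at a site. I can't assume this carries over to human sera and spike, but if it does, your age difference could reflect the protein you picked.

First, obtain a second stable spike that conserves the S2 sites you care about. A relative with around 85% amino acid similarity is a sensible starting point, provided those sites are retained. Keep it on your shortlist even if the sera give weak ELISA signals against it.

Second, set aside enough Fab for three complexes per donor, and make your initial maps as planned.

Third, take every donor whose negative S2 map supports the claim. That would mean all twelve older donors, since choosing two or three could leave out the very people with an overlooked response.

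Fourth, prepare two complexes from each of those samples, one with the original spike and one with the relative. Give them the same amount of Fab and analyze the same number of particles. This lets you separate the benefit of a different protein from the benefit of simply looking again.

Fifth, let the outcome set the protocol. If extra sites turn up only on the relative, map all twenty-four donors on both spikes. If the original spike yields extra sites on repetition, put your effort into replicates or more particles first. If neither yields any, continue with the original.

Finally, if you adopt both spikes, compare the age groups on each and on the merged maps, treating those as minimum repertoires. For donors who remain negative, write that S2 antibodies were "not detected with these probes."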